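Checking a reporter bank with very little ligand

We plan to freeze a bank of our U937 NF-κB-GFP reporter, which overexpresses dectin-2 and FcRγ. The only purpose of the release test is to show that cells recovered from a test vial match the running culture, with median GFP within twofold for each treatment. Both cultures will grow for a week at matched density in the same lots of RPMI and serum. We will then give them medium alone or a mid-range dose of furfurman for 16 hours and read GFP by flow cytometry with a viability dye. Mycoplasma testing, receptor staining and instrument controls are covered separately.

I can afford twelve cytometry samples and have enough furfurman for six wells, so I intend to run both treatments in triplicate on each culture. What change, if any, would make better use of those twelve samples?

Your release criterion needs four numbers, namely the resting and stimulated GFP of each culture. Triplicates of those use exactly twelve samples and six wells of furfurman, so anything added has to be worth more than the replicate it replaces.

The medium wells might look like the place to economise, but they carry real information. Overexpressed dectin-2 and FcRγ can give some signalling without added ligand, and a shift in that baseline is one way the bank could differ. It is also half of your stated test.

Furfurman is a fungal cell wall preparation, so it could stimulate other innate receptors on U937 cells. That would matter if you were claiming dectin-2 specificity, but you are comparing two cultures given the same material, and receptor staining is covered. Likewise, a TNF control could help locate a fault after a failure, but it would not change whether the bank passes.

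Freezing brings its own possible distortions. DMSO can push U937 cells towards differentiation, and material from dying cells can activate NF-κB. A week of growth should dilute out both, along with any GFP induced at thawing, and a difference that persists is something you want the test to catch. Matched density and serum lots deal with the obvious culture effects, while the viability dye keeps dead cells out of the medians.

You could spread the ligand over several doses, but you would lose replication to answer a question you have not asked. A mid-range dose is already where a change in sensitivity should show, whereas a saturating one could conceal it. Your triplicates describe variation between wells rather than between vials, which suits a claim about recovery from a test vial. With thousands of cells behind each median, I would expect that variation to sit comfortably inside twofold, and the third well lets you recognise a pipetting error.

I am confident that the twelve samples are already well spent. Run both treatments in triplicate on each culture, as planned.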